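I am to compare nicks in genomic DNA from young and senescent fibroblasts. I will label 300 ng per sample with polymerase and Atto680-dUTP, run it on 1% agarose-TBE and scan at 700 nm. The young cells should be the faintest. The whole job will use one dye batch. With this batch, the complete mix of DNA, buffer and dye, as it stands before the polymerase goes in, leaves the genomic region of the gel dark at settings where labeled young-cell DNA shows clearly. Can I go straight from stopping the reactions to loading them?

What would keep me from loading directly? The gel takes care of free nucleotide, but dye stocks can also contain fluorescent impurities that end up at or near genomic DNA. In the limited experience available, CF680R-dUTP has them consistently, while Atto680-dUTP has them in some batches. With such a stock I could mistake background for incorporation, and I would put the stopped reactions through P30 spin columns.

So the name of the dye doesn't settle it. I need to know what this batch does in an unpurified reaction with DNA and no polymerase, compared with my weakest sample. I already have that information, because the mix without enzyme is dark where the young-cell DNA is clearly visible. Columns would add handling and lose some DNA with no meaningful background to remove. A new batch would need its own check, but this job uses only one.

I will load the stopped reactions directly, scan, stain for DNA and divide each band's fluorescence by its DNA signal. Then I will report senescent cells relative to young ones.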